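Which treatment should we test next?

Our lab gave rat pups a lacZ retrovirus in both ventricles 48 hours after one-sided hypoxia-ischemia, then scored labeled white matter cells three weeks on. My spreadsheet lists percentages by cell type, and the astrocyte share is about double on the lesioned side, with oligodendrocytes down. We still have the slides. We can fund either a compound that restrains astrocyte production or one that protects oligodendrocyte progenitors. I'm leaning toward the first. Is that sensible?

Reading a doubled share as doubled production could have you treating an astrocyte surplus that does not exist in this lineage. The lesioned side probably has fewer labeled cells overall, since the insult kills the cycling progenitors that retrovirus mostly infects, even while the scarce stem cells multiply.

Go back to the slides and count all lacZ cells in equivalently sampled white matter. For each pup, divide the lesioned total by the opposite total to get R. Then calculate, for each cell type:

Count ratio = R × (lesioned share / opposite share).

Your doubling breaks even at R = 0.5. Below that, labeled astrocytes actually declined.

An astrocyte ratio near or below one, alongside a large oligodendrocyte loss, favors trying protection. A ratio clearly above one gives the other compound a rationale, although selective survival could still explain the shift.

Before spending the money, check the opposite side against hypoxia-only shams, count dividing subventricular cells at injection age, and stain for apoptosis afterward. Evidence on the shortfall's size is limited, so rely on your own R.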